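Glucose in the agar is supposed to shut down a popular yeast gene switch. Yet yeast carrying a potent growth-inhibiting enzyme under that switch can struggle on glucose anyway. The switch probably lets a few molecules through, and each modifies many targets. "Off" can mean merely "less", and with a catalyst, less may be plenty.

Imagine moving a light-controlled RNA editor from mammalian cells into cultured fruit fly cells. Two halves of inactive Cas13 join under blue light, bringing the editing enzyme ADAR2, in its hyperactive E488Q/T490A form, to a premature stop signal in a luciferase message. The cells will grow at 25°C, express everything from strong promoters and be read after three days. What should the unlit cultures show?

Once again a switch restrains a catalyst without eliminating it, and a sensitive readout can magnify what escapes. Darkness stands in for glucose, with one difference: the enzyme is already plentiful, and only its targeting is withheld. Expect some glow, which could easily be blamed on the halves joining unbidden.

In the original system, overexpressed hyperactive ADAR2 repairs the reporter without the guide RNA that normally directs it, and that guide adds little background. In fly cells this remains a suspicion. Compare reporter alone, the enzyme-bearing half without guide, and the complete dark system. If that half supplies most of the excess, compare ADAR2 variants before shortening guides. E488Q/T490A raises both wanted editing and leak, so seek the best light-to-dark ratio with usable output.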